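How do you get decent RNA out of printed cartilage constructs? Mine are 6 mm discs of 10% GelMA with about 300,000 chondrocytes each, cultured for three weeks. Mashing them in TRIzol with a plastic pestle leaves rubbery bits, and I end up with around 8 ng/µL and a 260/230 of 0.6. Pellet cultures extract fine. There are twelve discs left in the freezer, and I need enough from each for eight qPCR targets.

Your main problem is almost certainly incomplete disruption, with the cells still trapped in those rubbery bits. I'd grind the discs frozen, extract with TRIzol and finish on a column. The poor 260/230 is probably guanidine or phenol carryover, which dominates at 8 ng/µL, with some contribution from cartilage proteoglycans.

Try one disc first. Without letting it thaw, crush it to a fine powder in a pulverizer or small mortar chilled with liquid nitrogen. Transfer it into 1 mL TRIzol and, if you can, bead mill it with a steel bead for two 2 minute runs at 25 to 30 Hz. Leave it for 10 minutes at room temperature, then pellet the debris at 12,000 g for 10 minutes at 4°C.

Shake the supernatant with 200 µL chloroform and spin for 15 minutes. Take the aqueous phase, staying clear of the interface, add an equal volume of 70% ethanol and load an RNeasy Micro or similar column. Include DNase, an extra RPE wash and a dry spin, then elute in 14 µL.

Run a cell pellet alongside, plus another mixed with a ground blank disc, and quantify by Qubit. If only the plain pellet extracts well, the gel is interfering, so double the TRIzol and chloroform. If both pellets work but your disc doesn't, suspect trapped cells or cartilage matrix, and put the next powdered disc through a fibrous tissue kit with proteinase K. If columns clog, precipitate the aqueous phase with 250 µL isopropanol and 250 µL of 0.8 M sodium citrate with 1.2 M NaCl, which keeps proteoglycans dissolved. Avoid collagenase, since RNA degrades quickly in thawed cells.

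You only need about 150 ng per disc. Reverse transcribe that in 20 µL, dilute to 100 µL and use 2 µL per well, which covers eight targets and two reference genes in triplicate. Once the method works, use it for all the remaining discs so they stay comparable.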